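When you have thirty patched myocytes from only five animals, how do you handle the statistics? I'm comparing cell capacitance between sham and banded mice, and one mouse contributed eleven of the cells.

Use a linear mixed model, with surgery as a fixed effect and mouse as a random intercept. The mice were banded, so they are your independent units, and a t test on thirty cells would overstate the evidence. Keep all eleven cells from that mouse, because the model gives diminishing weight to extra cells from one animal.

1. Plot every cell by mouse, with each animal's mean overlaid. Capacitance is usually right-skewed, so I'd analyse its logarithm.
2. In R, load lmerTest and fit `lmer(log(Cm) ~ group + (1 | mouse), data = d)`, giving each mouse a unique ID. Use Kenward-Roger degrees of freedom, which should come out near three. Prism's nested t test does much the same job.
3. Cross-check with a t test on the five mouse means. If the model gives a singular fit, estimating the between-mouse variance as zero, report this simpler test instead, since five animals can't show that clustering is absent.
4. Rerun without the eleven-cell mouse to see whether the effect keeps its direction and rough size. Treat this only as a sensitivity check, especially if it leaves one animal in a group.
5. Report the back-transformed difference as a percentage with its 95% confidence interval, along with the numbers of cells and mice in each group.

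The real limitation is having, at best, two mice against three. Only a large, consistent difference will reach significance, and a nonsignificant result won't exclude hypertrophy. Avoid Mann-Whitney on the means, which cannot give a two-sided p below 0.2 with those numbers.

If this comparison matters to the paper, add animals, fixing the number beforehand. About five or six per group with five to eight cells each is a reasonable starting point. If you can't, present it as preliminary and support it with heart weight to tibia length or echo data. Measuring the area of 50 to 100 cells per isolation, blinded, also checks cheaply whether the cells you patched were representative.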